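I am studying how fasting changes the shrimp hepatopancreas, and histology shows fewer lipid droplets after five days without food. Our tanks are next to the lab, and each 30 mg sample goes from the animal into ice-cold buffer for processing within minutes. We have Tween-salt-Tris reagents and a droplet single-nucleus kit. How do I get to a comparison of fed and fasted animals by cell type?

Tween-salt-Tris extraction is the standard route, and its weakness appears when hepatopancreas has been frozen. Thawing then liberates the nuclei, which detergent can ruin. Your samples come straight from the animal, so their cell membranes still need opening. Go ahead with the Tween.

Mince each sample on ice for about five minutes in 1 mL of your salt-Tris buffer with 0.03% Tween-20. Strain at 40 µm, and again at 20 µm to keep debris out of the chip. Dilute with detergent-free buffer containing RNase inhibitor, collect the nuclei at 500 g for five minutes at 4°C, and resuspend for counting.

As with any new tissue, settle the timing on a practice animal. Extend toward ten minutes if staining shows nuclei inside cells, and shorten the treatment if their edges bleb. Keep the chosen time identical between groups.

Prepare fed and fasted animals side by side, drawing from replicate tanks. After sequencing, remove doublets and poor profiles, label the clusters, and compare aggregated counts for each cell type with tank as the experimental unit.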